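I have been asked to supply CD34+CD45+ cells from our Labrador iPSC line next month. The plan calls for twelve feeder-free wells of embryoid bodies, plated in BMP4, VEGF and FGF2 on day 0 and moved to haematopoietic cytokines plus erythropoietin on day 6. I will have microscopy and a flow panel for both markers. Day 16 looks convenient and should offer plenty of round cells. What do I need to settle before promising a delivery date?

I need to settle the harvest day, because day 16 is probably much too late. This protocol gives double-positive cells chiefly on days 6–7, and none are detectable by day 9. The round cells that pile up afterwards become almost all erythroid. Extra yield will therefore have to come from extra wells. Our Labrador line may keep different time, so I will count viable double-positive cells in spare replicate wells on each of days 5–9 and on day 16. I will promise day 7, changing it only if those counts justify it.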